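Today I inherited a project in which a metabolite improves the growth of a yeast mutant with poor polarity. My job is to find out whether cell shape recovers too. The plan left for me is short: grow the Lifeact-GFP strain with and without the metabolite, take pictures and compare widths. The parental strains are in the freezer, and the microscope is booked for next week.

What would equal widths tell me? Very little, if Lifeact's effect on actin had already partly repaired the shape. That possibility rests on sparse evidence, but I can test it by thawing the parents and imaging both genotypes with and without reporter and metabolite. I will subtract tagged from untagged narrowing in each replicate, and favor untagged measurements if baselines or responses differ. Next I will remove a degrading enzyme, with untreated controls, to look for concealed rescue. Greater benefit would suggest the metabolite works intact, and a greater dose requirement would suggest food.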